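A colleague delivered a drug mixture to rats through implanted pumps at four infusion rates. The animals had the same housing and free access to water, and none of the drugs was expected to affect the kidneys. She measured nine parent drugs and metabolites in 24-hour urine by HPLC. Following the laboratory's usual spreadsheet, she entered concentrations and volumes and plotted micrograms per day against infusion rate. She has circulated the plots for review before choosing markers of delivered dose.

The plots need a comparison with plain concentration, which could fit better for most of these nine analytes. The spreadsheet assumes that multiplying by volume removes more noise than it adds. With uniformly kept rats and full-day samples, much of the dilution is probably gone already, while every collection loss passes straight into the calculated amount.

I would particularly expect trouble for lipophilic parent drugs, whose concentrations may barely depend on flow. Polar metabolites are better candidates, but even they may gain only a few hundredths in R² or get worse. Their scatter could mostly come from metabolism and assay recovery. Evidence on the size and cause of these effects is sparse, so her own data should decide.

First, she should check whether urine volume changes with infusion rate. If so, the spreadsheet has reshaped the dose signal too.

Second, she should set concentration beside concentration × volume for every analyte, adding amount per kilogram if rates were per kilogram and weights differ.

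Third, using detected values, she should subtract each infusion group's mean from log concentration and log volume, giving c and v. The spreadsheet has changed the residual variance from Var(c) to Var(c) + Var(v) + 2Cov(c,v).

Fourth, she should regress c on v. Dilution alone gives −1, and no dependence on flow gives zero. Unless the slope is below −0.5, multiplication has not reduced log-scale scatter.

Fifth, she should fit both versions against rate in the same rats and bootstrap animals within groups for an interval on the R² difference. Concentration should stand wherever amount lacks a convincing advantage.

Finally, she should examine rank correlations and separation between successive rates, since flattening can also explain a disappointing fit.

The daily amounts remain necessary for any mass balance.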